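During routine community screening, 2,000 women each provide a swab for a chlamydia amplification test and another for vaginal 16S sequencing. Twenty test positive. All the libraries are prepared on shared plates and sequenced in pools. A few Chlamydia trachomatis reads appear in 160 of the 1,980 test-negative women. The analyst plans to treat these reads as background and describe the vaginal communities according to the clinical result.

1. How do chlamydial reads end up in libraries from test-negative women?

They can come from other samples, through transfer between wells or misassigned indexes. They can also come from a real infection that the diagnostic swab failed to capture. The second route matters in cohorts where most women are infected, because missed cases can then make up around a tenth of the negatives. In that setting, the diagnostic's better detection limit is no reason to discard reads. One confirms them by replicate qPCR on separately extracted specimens and reclassifies the confirmed women.

2. Could missed infections account for these 160 women?

They could not, because prevalence here is only about 1%. The infected fraction among negatives is p(1−Se)/[p(1−Se)+(1−p)Sp], where p is prevalence, Se is clinical sensitivity and Sp is specificity. With p = 0.01, Se = 0.95 and Sp close to 1, this is 0.0005/0.9905, or about 0.05%. That amounts to one woman among the 1,980. Lowering sensitivity to 80% raises the expectation to only about five. Reads appear in 8% of the negatives, which is far beyond either figure, so contamination is the sensible reading.

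3. How should the analysis proceed?

The analyst should follow her plan. First, she should compare the counts with those in her blanks and map the affected wells against the high-burden samples to locate the source. Second, she should set a background threshold from her controls and apply it uniformly, remembering that other taxa may have spread in the same way. Third, she should keep all twenty positive women in the infected group, whether or not they have reads, because sequencing misses many true infections. Finally, she should describe the communities using the clinical labels and report her filtering rule. An occasional missed infection remains possible, as in any screening program, but it does not justify relabeling this group.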